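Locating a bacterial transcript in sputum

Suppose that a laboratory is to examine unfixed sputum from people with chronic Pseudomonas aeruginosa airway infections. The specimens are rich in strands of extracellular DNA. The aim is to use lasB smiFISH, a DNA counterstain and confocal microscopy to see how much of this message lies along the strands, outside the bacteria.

Direct hybridisation gives some signal, which is easily mistaken for all that can be detected. In infected sputum containing fibres, partial DNA digestion raises lasB probe intensity more than tenfold. Treat the specimen with 0.1 mg/mL DNase I for 30 minutes at 37°C, rinse, and then hybridise. The fibres remain visible at this dose, whereas 0.4 mg/mL dissolves sputum within an hour and abolishes the signal. Keep an untreated portion for reference, and map the labelling in the digested portion.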